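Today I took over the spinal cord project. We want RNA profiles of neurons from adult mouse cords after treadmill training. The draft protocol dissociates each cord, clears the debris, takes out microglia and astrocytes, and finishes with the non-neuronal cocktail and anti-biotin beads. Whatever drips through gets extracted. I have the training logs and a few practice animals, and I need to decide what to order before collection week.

I should test a practice flow-through for Cldn5 and Olig2 against Map2 before committing. In brain, this cocktail can produce at least 90% neurons, yet missed endothelium or oligodendrocytes can also drip through and distort profiles.

For lingering endothelium, I'll put 10 µL of CD31 MicroBeads in with the anti-biotin beads. For oligodendrocytes, I'll try anti-O4 removal first. Findings vary by lab, and cord may behave differently, so I'll repeat the markers afterward.

Yields are too variable to borrow anyone's estimate. I'll measure mine and choose one low-input library kit if I can't reach around 100 ng of RNA.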